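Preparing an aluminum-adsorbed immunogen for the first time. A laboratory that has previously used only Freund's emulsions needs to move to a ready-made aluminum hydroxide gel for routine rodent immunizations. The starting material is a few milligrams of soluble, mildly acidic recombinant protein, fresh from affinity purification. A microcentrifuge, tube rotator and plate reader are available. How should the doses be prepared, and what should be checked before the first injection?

Exchange the protein into 10 to 20 mM Tris or HEPES with 150 mM NaCl, pH 7.0 to 7.4, then simply mix it with the gel. No emulsification is needed, and a mildly acidic protein should bind well. Keep the NaCl in, since low salt can weaken the response to some antigens even when they are well adsorbed. Phosphate and citrate interfere with adsorption, so avoid citrate and use PBS only if binding holds up. Check purity by SDS-PAGE, filter-sterilize the protein and measure its concentration.

A reasonable mouse dose is 10 to 25 µg protein and 100 µg aluminum in 100 µL. For ten 20 µg doses, add 200 µg protein in 900 µL buffer to 100 µL of well-shaken gel containing 10 mg/mL aluminum. Work aseptically, prepare 20% extra, and rotate for 30 to 60 minutes at room temperature.

Before injecting, spin a sample at 10,000 × g for five minutes and assay the supernatant against protein-only and gel-only controls. Binding often exceeds 90%, but 70 to 80% is acceptable. If binding is lower, repeat the buffer exchange or double the gel. For bacterially expressed protein, measure endotoxin before adsorption, aiming for about 1 EU per dose or less.

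Prepare doses on the day, resuspend before each injection, and store the gel without ever freezing it. Inject subcutaneously on days 0, 21 and 42, as the animal protocol allows, taking a prebleed and sampling 10 to 14 days after boosts. Expect lower early titers than with Freund's.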